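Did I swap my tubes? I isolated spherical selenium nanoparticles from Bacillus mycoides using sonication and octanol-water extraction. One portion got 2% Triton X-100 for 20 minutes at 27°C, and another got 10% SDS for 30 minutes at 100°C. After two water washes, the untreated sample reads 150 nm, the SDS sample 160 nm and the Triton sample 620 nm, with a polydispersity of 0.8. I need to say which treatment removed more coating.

Your labels may well be right. Triton can aggregate these particles more than boiling SDS while taking off less of their lipid-rich coating. SDS probably removed more, including most of the protein, but your diameters cannot show that.

Repeat with three independent batches, measuring in triplicate. Spin down each portion and assay the resuspended pellet apart from its supernatant.

- For protein, spot onto filter paper, rinse with methanol, stain with Coomassie, destain, and read eluted dye at 595 nm against albumin.
- For lipid, extract with 2:1 chloroform:methanol and read sulfo-phospho-vanillin at 540 nm against oleic acid. Saturated fatty acids are missed.
- For carbohydrate, use phenol-sulfuric acid at 490 nm, matching the standards' background with synthetic selenium nanoparticles.

Normalize to dry mass, then calculate removal as 1 − treated/untreated.

Check clumping separately across several electron microscope fields, because 620 nm is unreliable at that polydispersity. Also, don't count on SDS preserving size next time. For unknown reasons, even one strain can show either no change or progressive growth. Other labs get mixed outcomes, so verify yours.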